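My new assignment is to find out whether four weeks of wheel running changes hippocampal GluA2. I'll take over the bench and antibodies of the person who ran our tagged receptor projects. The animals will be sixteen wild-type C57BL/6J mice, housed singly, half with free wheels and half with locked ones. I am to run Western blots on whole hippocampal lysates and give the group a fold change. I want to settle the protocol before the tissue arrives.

GluA2 on a Western makes me think of the knock-in artifact, so I should decide whether it applies. When the receptor carries the N-terminal biotin acceptor peptide, TEV site and linker, it shows up as a smeared doublet that looks depleted. Cutting off the insert brings back a single band at the wild-type level. The reason for the lost signal is still an open question, but the effect depends on the attached tag. For those mice I would digest both genotypes, with vehicle controls, and take abundance from the cleaved lanes.

All sixteen of my mice are wild type. Runners and controls make the same untagged receptor, and there is nothing for TEV to remove. A standard blot answers my question, so here is what I'll do.

1. I'll collect hippocampi at the same time of day, alternating between groups, and code the tubes so that I work blind.
2. I'll homogenize them in our usual SDS buffer with protease inhibitors, since I have no enzyme activity to protect.
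3. I'll assay protein and run serial dilutions of a pooled sample to find the linear range.
4. I'll denature equal amounts in the same way and put both groups on each gel, with the pool as a shared reference.
5. After transfer, I'll record total protein, probe for GluA2 and capture an image with no saturated pixels.
6. I'll subtract background and normalize each band to its lane's protein and then to the reference.
7. I'll average any repeat lanes within each mouse, decode the groups, and calculate the runner/control ratio with a confidence interval.

If the groups differ, I can interpret that as a difference in hippocampal GluA2, with the usual care about loading and variation between animals. I'm going with the ordinary protocol and won't order any protease.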